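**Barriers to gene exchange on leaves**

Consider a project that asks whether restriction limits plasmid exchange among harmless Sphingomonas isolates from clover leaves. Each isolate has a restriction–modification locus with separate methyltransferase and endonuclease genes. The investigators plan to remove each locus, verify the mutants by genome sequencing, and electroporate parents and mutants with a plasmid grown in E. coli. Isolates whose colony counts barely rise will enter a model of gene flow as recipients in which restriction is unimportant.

Taken at face value, these counts could put a strongly restricting isolate in the wrong class. In some bacteria, the methyltransferase silences a separate nuclease that attacks methylated DNA. Removing the locus then exchanges one barrier for another, and transformation may hardly improve. Sequencing cannot exclude this, since it requires no additional mutation. Whether these isolates behave that way is unknown, so test each mutant before its value enters the model.

1. Purify the same plasmid from the mutant, its parent and E. coli, making independent preparations from each. The E. coli plasmid must carry unprotected recognition sites.

2. Transform the mutant with equal amounts of each, and calculate transformants per microgram.

3. Compare the sources. If all perform alike, the planned comparison is probably adequate for this plasmid. If the mutant's own plasmid clearly outperforms the parent's, suspect methylation-dependent restriction. If only the E. coli plasmid does badly, consider another restriction–modification system as well.

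4. Where a second barrier appears, grow competent mutant cells while expressing the methyltransferase, with an empty-vector culture alongside. If the enzyme represses the barrier, methylated plasmid will transform better, while the mutant's own will do well in both.

5. For those isolates, and any that cannot be tested, delete only the endonuclease genes. This removes cutting while preserving methylation and any silencing that depends on it.

6. Transform the new mutant and its parent with both E. coli plasmid and parent-derived plasmid. Fold restriction is the mutant's efficiency divided by the parent's, using the E. coli preparation. Analyse the efficiencies as logarithms. The ratio for parent-derived plasmid should approach one.

Build the model from the endonuclease-only ratios and from whole-locus ratios that pass the source comparison. For any remaining isolate, record the net change in transformation and enter the strength of restriction as undetermined.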